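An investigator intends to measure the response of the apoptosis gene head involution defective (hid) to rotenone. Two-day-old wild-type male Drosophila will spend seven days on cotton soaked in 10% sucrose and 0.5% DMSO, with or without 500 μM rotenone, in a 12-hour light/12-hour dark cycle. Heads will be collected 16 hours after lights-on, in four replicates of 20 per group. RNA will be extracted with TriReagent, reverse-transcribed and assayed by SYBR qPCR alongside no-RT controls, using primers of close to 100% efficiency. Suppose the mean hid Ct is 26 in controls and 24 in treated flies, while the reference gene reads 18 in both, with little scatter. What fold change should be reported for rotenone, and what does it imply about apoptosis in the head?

Your ΔCt is 8 in controls and 6 in treated flies, giving a ΔΔCt of −2. With efficiencies near 100% and a steady reference, that corresponds to four times as much hid transcript.

A week of DMSO could conceivably alter stress gene expression, but both groups receive the same 0.5%, so its shared effect is already in the baseline. To create this difference, it would need to interact strongly with rotenone, which is unlikely at this modest dose. A sucrose-only group would describe the solvent's own effect, but you don't need one for this comparison.

Time of day could also affect expression in heads. However, both groups are collected at the same point in an entrained cycle, so rotenone would have to displace a large hid rhythm substantially to mimic induction, and nothing here suggests that. It simply makes sense to state the sampling time.

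Assuming the no-RT controls are clean, report a fourfold increase in head hid mRNA relative to vehicle after seven days of rotenone, measured 16 hours after lights-on. This is consistent with increased pro-apoptotic signalling, since Hid antagonises the caspase inhibitor DIAP1. It does not establish that more cells died, or which ones, because Hid is also regulated after transcription and heads contain eyes, fat body and muscle as well as brain. Cleaved Dcp-1 staining or TUNEL would test for apoptosis itself.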